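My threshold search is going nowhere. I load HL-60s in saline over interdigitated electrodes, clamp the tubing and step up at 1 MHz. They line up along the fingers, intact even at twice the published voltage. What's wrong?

Most likely it's the clamped tubing. In saline at 1 MHz, negative dielectrophoresis pushes cells away from the finger edges into weaker regions over the finger centres or above the array, which is why they line up or rise out of focus. Parked there, they can survive voltages that would lyse them if flow carried them across successive edges.

Unclamp and search under continuous flow. Match the paper's speed, or start at 1 to 2 mm/s (flow rate divided by channel cross-section). Confirm that intact cells exit with the field off, switch on near the published voltage and wait several transit times. Lysis is complete when cells keep entering but none leave or accumulate over the fingers. Switch off to check that they reappear, let the chip cool, and step down about 1 V at a time until survivors emerge, or up if it hasn't cleared. Repeat at other speeds and report each threshold with its speed, since faster flow needs more voltage. Match the paper's channel height too, and count the output, because cells can pass above the strong field in a tall channel.

Next, check the voltage at the pads with the chip filled. Saline over interdigitated electrodes can present a load of tens of ohms, so a 50 ohm generator may deliver far less than it displays, and thin tracks lose more. If it sags, use an amplifier or a smaller array. Check the paper's gap width and voltage convention too, as a value in RMS is 2.8 times larger when expressed peak to peak.

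It's also possible that the cells are porated but still look whole. Add propidium iodide at a few µg/mL and watch for several minutes after exposure.

If you must work without flow, settle fresh cells for each voltage, apply it for 100 ms to one second and score by starting distance from an edge. That won't give you the threshold under flow.

If they still resist, try 100 kHz, where the membrane charges more fully, keeping bursts short and watching for bubbles. Alternatively, wash them into 8.5% sucrose with 0.3% glucose, adjusted to about 10 mS/m. At 1 MHz they should then be pulled onto the edges, with much less heating, although the threshold will be specific to that buffer. Avoid simply going higher in saline, and keep runs short and monitor outlet temperature, or you may end up measuring thermal damage.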